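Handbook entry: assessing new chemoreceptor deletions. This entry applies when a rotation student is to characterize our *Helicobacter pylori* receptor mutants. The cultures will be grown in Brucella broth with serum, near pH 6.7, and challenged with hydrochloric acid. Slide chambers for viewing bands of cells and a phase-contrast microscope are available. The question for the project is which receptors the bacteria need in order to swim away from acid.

Film the first seconds at a tiny, steady acid source, and include combined knockouts.

1. Run wild type, ΔcheW, singles and doubles, because redundant receptors let every single knockout escape.
2. Deliver 100 mM HCl by microinjection needle, starting at 30 hPa. Band scoring misleads, since TlpB mutants form no band yet flee within seconds.
3. Record from 5 seconds before insertion to 20 after, normalizing track counts to baseline. Responders mostly leave in about 10 seconds.
4. Record a defect only for mutants that keep swimming near the tip while wild type flees.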